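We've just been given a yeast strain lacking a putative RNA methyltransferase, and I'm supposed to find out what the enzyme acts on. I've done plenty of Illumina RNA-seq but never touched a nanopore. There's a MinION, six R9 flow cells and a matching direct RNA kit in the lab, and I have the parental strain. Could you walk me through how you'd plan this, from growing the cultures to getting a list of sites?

I'd compare three knockout cultures with three parental cultures, but identify the RNA class before using any flow cells. Many yeast methyltransferases act on tRNA or rRNA, which standard poly(A) sequencing largely misses.

1. Confirm the deletion by PCR, and check homologs for clues to the substrate. Check pore counts (ideally above 800) and that your software supports R9 and your kit.
2. Grow independent 50 mL cultures in YPD at 30 °C to an OD600 of 0.6 to 0.8, provided the gene is expressed there. Extract with hot acid phenol and treat with DNase.
3. Send small RNA, rRNA and twice-selected poly(A) RNA for nucleoside LC-MS/MS. A methylated nucleoside depleted in the knockout identifies both the chemistry and the class, although losing one site among many may not show.
4. For mRNA, use about 500 ng of poly(A) RNA per library. For rRNA, add a poly(A) tail first. For tRNA, I'd switch to Illumina mim-tRNAseq, which detects methylations that disrupt reverse transcription. Without LC-MS, pilot one pair using mRNA mixed with a little tailed rRNA.
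5. Practice loading on a spent flow cell, since air bubbles destroy pores. Run one library per cell for 24 to 48 hours, alternating strains and keeping the raw signal files. Expect roughly 0.5 to 1 million reads, fewer from old cells, and analyze the first pair before continuing.
6. Basecall with Guppy, align to transcripts including UTRs with minimap2, then run nanopolish eventalign and Nanocompore or xPore. Require at least 30 to 50 reads per site in each sample.
7. Rank sites by effect size, adjusted significance and replicate agreement. Merge neighboring hits, because one modification affects about five positions.

Treat that list as candidates, and test the best by an independent method suited to the modification. The strongest evidence is restoring the signal with the wild-type gene but not a catalytic mutant, so start those plasmids now.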